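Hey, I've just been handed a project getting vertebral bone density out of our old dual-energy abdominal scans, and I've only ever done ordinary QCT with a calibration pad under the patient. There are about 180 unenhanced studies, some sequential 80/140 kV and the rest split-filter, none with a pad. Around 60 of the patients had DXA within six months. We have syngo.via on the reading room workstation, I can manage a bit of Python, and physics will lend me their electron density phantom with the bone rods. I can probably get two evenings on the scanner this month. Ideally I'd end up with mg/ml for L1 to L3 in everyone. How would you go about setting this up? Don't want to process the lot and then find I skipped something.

I'd calibrate the two protocols separately, do the calculation in Python, and pilot it before processing everyone. Use syngo.via for viewing and export, as its calcium subtraction output isn't calibrated bone density.

1. Check that separate low and high energy images survive, since mixed images alone can't be decomposed. Group studies by scanner, kV, kernel and date, and check QA records for drift.
2. Get the rod certificates. You need hydroxyapatite equivalent mg/ml, which can't be read directly from physical or electron density. Bring your QCT pad too, noting whether it uses hydroxyapatite or dipotassium phosphate.
3. On the first evening, scan the rods, pad, water and fat insert with both original protocols, at two or more phantom sizes spanning your patients, three times each with repositioning. Calcium's ratio of low to high energy HU can rise with size in sequential scans yet fall with split-filter, so measure the trend for each.
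4. Fit HU against concentration at each energy and size, and match the calibration to each patient's diameter. Then solve for mineral and marrow fat using published marrow compositions. Work from ROI means to limit noise.
5. Pilot ten patients per protocol. Place trabecular ROIs in L1 to L3, avoiding cortex and the basivertebral vein, and exclude fractures, focal lesions and metal. Check for movement between sequential scans.
6. Use the second evening to fill gaps and validate independently, ideally with a borrowed European Spine Phantom. Set your tolerance beforehand, say 5 to 10 mg/ml.
7. Freeze the method, run everyone, save ROI overlays, and repeat about 20 for reproducibility.
8. Compare with DXA by protocol. Expect only moderate correlation, because DXA is areal and includes cortex and degenerative change.

If you cross-check in syngo.via's LiverVNC, turn off its iodine beam-hardening correction and use your own size-matched ratio and calibration. It overcorrects calcium at abdominal size, so sequential results can read low and split-filter results can saturate in either direction.

Split-filter data are the likeliest weak point, because their poorer spectral separation amplifies small HU errors. I'd therefore also calculate ordinary asynchronous QCT values for everyone, calibrating the mixed or single kV images against the same phantom scans. That retains the marrow fat bias, but gives you a fallback and suits the usual 80 and 120 mg/ml thresholds better. If the original scanner has gone, use internal fat and muscle calibration for those studies.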